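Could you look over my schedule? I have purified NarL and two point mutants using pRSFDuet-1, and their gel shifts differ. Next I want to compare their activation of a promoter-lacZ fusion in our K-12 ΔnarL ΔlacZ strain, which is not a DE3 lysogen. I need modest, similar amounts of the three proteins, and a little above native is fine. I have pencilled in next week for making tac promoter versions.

Try your pRSFDuet-1 clones first, since you may save that week. Even without T7 polymerase, high-copy T7lac plasmids can give IPTG-adjustable expression above native levels. Transform all three into the reporter strain and test 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Immunoblot at OD600 0.6, normalize to total protein, and pick a dose for each clone that equalizes NarL. Assay at those doses with matching empty-vector controls. Success is not assured for every regulator, so build the tac versions if protein is undetectable or unresponsive.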